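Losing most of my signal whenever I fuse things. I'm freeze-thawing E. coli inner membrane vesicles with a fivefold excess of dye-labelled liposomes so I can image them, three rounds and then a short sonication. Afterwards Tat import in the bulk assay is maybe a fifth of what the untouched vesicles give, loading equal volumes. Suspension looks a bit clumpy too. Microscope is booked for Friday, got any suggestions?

Some of that loss may just be dilution. If adding liposomes increased the volume, equal volumes contain less inner membrane, and clumps make sampling worse. Compare again at equal TatC by blot before changing anything.

If the loss is real, I'd suspect a weakened proton gradient from leaky or damaged vesicles, followed by dilution of the Tat components and quinones in the extra lipid. Scrambled orientation may contribute. In one afternoon, compare untouched vesicles, vesicles processed without liposomes, and fusions at 1:1 and 1:5, measuring import and ACMA quenching. Loss without liposomes implicates handling, while loss that tracks the ratio implicates the added lipid. Check that your dye doesn't interfere with ACMA.

For Friday, try 1:1, one liquid nitrogen freeze with a slow thaw, and gentle 400 nm extrusion instead of sonication. Use E. coli polar lipids with no more than 0.5 mol% dye. Keep magnesium low during fusion, since it clumps anionic liposomes, and restore it for the assay. Remove remaining clumps with a brief low-speed spin.

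As a fallback, stain untouched vesicles directly with a little DiD or FM 4-64 and check import again. If you only need to see them, I'd make that the first choice.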